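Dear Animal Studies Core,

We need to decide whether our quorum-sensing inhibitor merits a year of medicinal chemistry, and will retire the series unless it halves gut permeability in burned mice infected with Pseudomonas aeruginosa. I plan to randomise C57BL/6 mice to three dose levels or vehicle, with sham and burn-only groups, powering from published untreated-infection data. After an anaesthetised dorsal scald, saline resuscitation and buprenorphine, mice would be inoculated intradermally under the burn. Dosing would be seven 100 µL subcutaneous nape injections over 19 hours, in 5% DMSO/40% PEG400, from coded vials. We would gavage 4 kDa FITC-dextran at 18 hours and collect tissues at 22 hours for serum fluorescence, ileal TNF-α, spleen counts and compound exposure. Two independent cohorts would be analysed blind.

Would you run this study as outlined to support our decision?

Since a negative result would end the series, I am looking for anything that could hide a real effect. Inadequate exposure is one possibility, but three dose levels and compound measurements should help reveal it. Buprenorphine slows gut transit, although all burned groups receive it. Nape injections are separate from the inoculation site, and four hours is a reasonable interval for dextran absorption.

The cumulative vehicle dose is harder to dismiss. Seven injections total 700 µL, including 280 µL of PEG400 and 35 µL of DMSO. For a mouse of roughly 25 g, I estimate about 12 to 13 g/kg of PEG400 within 19 hours. This strongly hyperosmolar mixture could draw fluid under the skin and then cause osmotic diuresis, in animals already short of circulating volume from burn and infection. Saline resuscitation helps, but may not cover those continuing losses.

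That bears directly on the endpoint. Poorer gut perfusion could cause leakage that a quorum-sensing inhibitor cannot prevent. Serum FITC-dextran also depends on renal clearance, so impaired filtration could raise fluorescence without any further barrier damage. Alternatively, extra fluid or the anti-inflammatory action of DMSO might shrink the infection signal.

Would the vehicle group take care of this? It makes the comparison fair, but cannot preserve the room needed for a halving. As an illustration, reducing a signal from ten units to four passes, whereas adding five vehicle-related units to each gives fifteen and nine, which fails. Published untreated-infection data would not capture that shift, and the sham and burn-only groups cannot isolate it in infected mice.

I would not run the decisive study yet. I would first pilot the full vehicle schedule against equal-volume saline in burned, infected mice, comparing serum dextran, renal function and clinical condition. Then I would power from the vehicle data, reformulating first if it distorts the model. I am unsure how large the distortion will be, but fairly confident it risks retiring a useful series.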